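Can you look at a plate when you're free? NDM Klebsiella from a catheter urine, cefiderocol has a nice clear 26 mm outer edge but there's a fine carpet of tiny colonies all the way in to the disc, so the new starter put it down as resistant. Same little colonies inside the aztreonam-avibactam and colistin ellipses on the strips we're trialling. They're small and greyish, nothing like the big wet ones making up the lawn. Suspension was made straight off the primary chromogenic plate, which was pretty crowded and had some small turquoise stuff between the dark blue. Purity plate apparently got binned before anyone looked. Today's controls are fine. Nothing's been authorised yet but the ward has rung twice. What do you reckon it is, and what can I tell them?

I can't see the plate, but that sounds like a mixed culture, most likely with an Enterococcus. Enterococci are typically small and turquoise on urine chromogenic agar, and are intrinsically resistant to cefiderocol, aztreonam-avibactam and colistin, so they would grow through all three. Fine controls don't exclude it, because they came from separate suspensions. Resistant Klebsiella subpopulations do occur with cefiderocol, but would hardly give the same carpet with all three drugs.

Gram stain the tiny colonies now, and run MALDI-TOF if you have it. Gram-positive cocci confirm the mixture in minutes, and catalase negative with PYR positive supports Enterococcus. If they are Gram-negative rods, identify them and test them separately, as you could have a second organism or a real resistant variant.

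Don't authorise the resistant result, or the 26 mm either. Pick a well-isolated Klebsiella colony onto MacConkey with crystal violet and a non-selective plate. If you have enough clearly separate colonies, repeat the susceptibilities today with a purity plate. Otherwise, set up from the subculture, which may cost another day. Repeat anything else made from that suspension too. If inner colonies persist from a pure culture, don't ignore them, and refer for a cefiderocol MIC. Colistin needs broth microdilution regardless, as strips can miss resistance, and trial strip results shouldn't be reported.

You could tell the ward: "The urine has grown an NDM-producing Klebsiella. The susceptibility test appears mixed with a second organism, so we're repeating it and expect results tomorrow, or the day after if it needs purifying. Cefiderocol is not yet confirmed either way. Please continue contact precautions."

Get the duty microbiologist to ring them now, since an unwell patient needs treatment advice before the repeat, while a well one with a catheter may need no antibiotics. Show the new starter both colony types, and have purity plates kept until authorisation.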